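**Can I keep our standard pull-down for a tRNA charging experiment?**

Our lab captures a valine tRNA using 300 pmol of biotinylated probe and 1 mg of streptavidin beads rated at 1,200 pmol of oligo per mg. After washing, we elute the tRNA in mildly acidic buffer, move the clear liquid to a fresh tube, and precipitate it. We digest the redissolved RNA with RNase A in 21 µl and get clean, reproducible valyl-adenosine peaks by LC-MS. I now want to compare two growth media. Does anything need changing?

**Best answer**

You can keep your protocol. Your beads have four times the capacity needed for the probe, and that would deserve attention if you added RNase directly to them. When a digest of only about 20 µl contains surplus beads, much of the product can go missing, possibly because digestion suffers or the pellet retains it. In that arrangement, you would trim the beads to just cover the probe.

However, you elute the tRNA and transfer it before the enzyme goes in. Your digest contains no beads to hinder the reaction or hold on to valyl-adenosine. Spare capacity is an ordinary margin for capture here, and your steady peaks give no reason to cut it.

Go ahead with 1 mg, using equal RNA inputs from independent cultures in each medium. Process the groups side by side, keeping samples acidic and, where possible, cold to protect the aminoacyl bond. Include a tube without RNase and one with an unrelated probe. Add together the 2′ and 3′ isomer peaks, normalize to an internal standard, and compare the media as usual.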